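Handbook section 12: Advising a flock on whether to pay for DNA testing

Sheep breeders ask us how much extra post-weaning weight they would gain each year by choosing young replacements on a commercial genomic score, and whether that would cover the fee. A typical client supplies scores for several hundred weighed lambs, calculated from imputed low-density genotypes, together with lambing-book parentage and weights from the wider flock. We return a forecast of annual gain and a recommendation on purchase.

Forecast gain is proportional to accuracy, so any bias in accuracy carries into the advice. Step 3 matters most.

1. Remove records of animals used to train the equation, since they flatter it. Keep ungenotyped relatives' weights and at least three pedigree generations for precision.

2. Fit each score as mean + animal + residual. Although it should be completely heritable, imputation and parentage errors can pull the estimate below a half. Follow up any clear shortfall by checking parents, samples and imputation.

3. Fit score and weight jointly by pedigree REML, with unstructured genetic covariances and the usual fixed effects for weight. Estimate both residual variances, plus their covariance whenever lambs have both records. Assuming that a DNA score has no residual turns noise into genetic variance, which should cut forecast gain by nearly a third at a score heritability of 0.5. Dropping a positive residual covariance should exaggerate gain.

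4. Add maternal genetic and maternal permanent environmental effects for weight where the data allow, because the ewe's influence outlasts weaning. The genetic matrix becomes 3 × 3, including direct–maternal and score–maternal covariances.

5. Start from single-trait variances and small covariances. Put at least 5% of score variance in its residual to avoid starting on the boundary, and impose only positive definiteness.

6. If that residual converges to zero, fix it near zero and drop the residual covariance. Otherwise retain the free model. The biases above rest on theory, so run the constrained version to see whether the advice changes.

7. Calculate r = cov(a,g)/√[var(a) × var(g)], using the direct additive effects for weight (a) and score (g).

8. For selection on score alone, approximate annual gain as i × r × σa/L, where i is selection intensity, σa is the direct genetic standard deviation and L is generation interval. Treat this as optimistic if candidates' scores contain genotype errors. Compare the value of gain beyond current practice with testing costs.

9. Report r and score heritability with standard errors, and repeat the costing across the plausible range of r. A few thousand weights may leave the purchase undecidable, and no residual model repairs poor data or an unsuitable equation.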